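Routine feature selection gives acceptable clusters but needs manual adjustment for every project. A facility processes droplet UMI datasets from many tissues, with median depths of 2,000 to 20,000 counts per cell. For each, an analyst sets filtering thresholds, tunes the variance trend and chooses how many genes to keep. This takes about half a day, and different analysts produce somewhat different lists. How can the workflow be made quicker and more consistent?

I would replace the tuned variance trend with a ranking by binomial deviance, and keep a fixed 2,000 genes. Technical noise in droplet UMIs is close to Poisson once each cell's total is accounted for. Deviance uses essentially that baseline on raw counts, so there is no curve to adjust as depth changes. It is available as devianceFeatureSelection in the Bioconductor package scry. Supply the sample as the batch so that differences between libraries don't drive the ranking.

Drop any ERCC spike-ins first, since they can be noisier than endogenous genes and overstate the baseline. This noise pattern may not hold everywhere, so plot variance against mean for count fractions alongside Poisson simulations at the same depths. Weakly expressed genes should roughly match, with an excess expected at higher expression.

Automate the filtering too. Call cells with Cell Ranger or emptyDrops, then flag those more than three median absolute deviations below the median for log counts or log genes, or above it for mitochondrial fraction, within each sample. Run scDblFinder and keep genes detected in at least ten cells. Because deviance favours abundant genes, exclude mitochondrial and ribosomal protein genes from the candidates.

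For a Python facility, analytic Pearson residuals in Scanpy, with the nearly Poisson default theta of 100, are an equally good choice and tend to be more sensitive to markers of rare populations. SCTransform v2 with 3,000 genes is convenient if everything already runs in Seurat, although it is slower and its fitted dispersion can absorb some biological variation.

Before switching, rerun five or six finished projects spanning your tissues and depths with 1,000, 2,000 and 4,000 genes. Compare cluster agreement and recovery of known populations, especially rare ones. Gene list overlap matters much less, since different lists often give the same clusters. Adopt the smallest number that works throughout, and give any tissue that consistently fails its own saved preset.

Finally, put the workflow in a container with fixed versions and seeds, and have it produce a short report. Ask for manual review only when something trips a flag, such as losing over 20% of cells or a leading PC closely tracking depth. Include the markers of discarded cells, because automatic filters can remove neutrophils with little RNA or kidney tubule cells rich in mitochondria. Most projects should then need only minutes of an analyst's attention.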